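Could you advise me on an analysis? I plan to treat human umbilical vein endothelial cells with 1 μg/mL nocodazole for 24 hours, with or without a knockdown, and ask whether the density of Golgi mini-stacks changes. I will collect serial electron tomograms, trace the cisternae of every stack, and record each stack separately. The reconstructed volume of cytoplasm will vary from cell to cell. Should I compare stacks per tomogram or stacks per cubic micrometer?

Tracing the cisternae means that every entry in your table will be one resolved stack. Two stacks lying side by side will get two entries, so you can use your counts directly.

Counting goes wrong when a dispersed object, such as a fluorescent spot, is assumed to be one stack. Nocodazole can leave endothelial mini-stacks in pairs as well as alone, and spot counts then run low. Labs differ in what they find, so anyone converting spots to stacks has to check for pairs in their own cells. Your tomograms involve no such conversion.

Of your two options, choose the one based on volume, because a larger reconstruction will tend to contain more stacks even at the same density. Sample comparable regions in both groups, and fix one rule for stacks cut by the boundary. Divide each cell's count by the cytoplasmic volume you reconstructed, and compare the groups across independent cultures. Report stacks per cubic micrometer, with no adjustment for pairing.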